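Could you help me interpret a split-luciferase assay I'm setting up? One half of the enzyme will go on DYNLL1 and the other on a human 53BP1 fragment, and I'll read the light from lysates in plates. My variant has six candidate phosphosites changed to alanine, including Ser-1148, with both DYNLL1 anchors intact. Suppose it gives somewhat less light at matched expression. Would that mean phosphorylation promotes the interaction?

Most people would try kinase inhibitors next, but the substitution could explain your signal. Alanine at Ser-1148, five residues upstream of an anchor, modestly reduces DYNLL1 binding, probably by weakening the site directly.

Map each motif's predicted footprint, the whole stretch DYNLL1 holds. Test substitutions there singly and combined, alongside parent and anchor-disabled fragments, with and without phosphatase. Confirm complete dephosphorylation. A deficit against the equally treated parent means the residue itself matters. If a flanking change weakens binding, first try a variant sparing whole footprints, and check that it binds normally.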